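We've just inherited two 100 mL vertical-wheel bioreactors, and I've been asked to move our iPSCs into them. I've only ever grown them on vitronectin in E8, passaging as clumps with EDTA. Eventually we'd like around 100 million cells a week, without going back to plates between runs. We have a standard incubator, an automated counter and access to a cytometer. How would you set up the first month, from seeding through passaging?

I'd keep E8 and start with one vessel. Spend week one banking cells and checking karyotype and markers.

In week two, dissociate 70 to 80% confluent plates with Accutase and seed 100,000 cells/mL in 100 mL with 10 µM Y-27632, at 40 rpm. From day 2, settle the aggregates briefly and exchange 50 to 80% daily without inhibitor. If they fuse, try 50 to 60 rpm.

Passage around day 4 or 5, below 300 µm. Wash, digest in Accutase for about 10 minutes at 37°C, triturate gently, dilute and reseed with inhibitor. Digest in a tube, since fast stirring in enzyme may lyse E8-grown cells. Viability misses lysed cells, so compare each yield with the total predicted by a gently dissociated 3 mL pre-harvest sample. Fivefold expansion gives 50 million per vessel.

Run both vessels serially in weeks three and four, keeping backup plates until recovery, expansion and morphology hold for three passages. Confirm over 90% OCT4 and TRA-1-60 positivity, and recheck genetics. If recovery is poor or expansion stays below fivefold, try mTeSR1, StemFlex or a suspension medium such as mTeSR 3D.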